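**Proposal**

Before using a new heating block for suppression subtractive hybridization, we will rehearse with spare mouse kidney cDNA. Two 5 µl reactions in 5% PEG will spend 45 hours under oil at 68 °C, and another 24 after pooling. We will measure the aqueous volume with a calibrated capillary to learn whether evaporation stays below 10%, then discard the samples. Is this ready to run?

**Review**

I paused at the very long first incubation, since prolonging a useful step can end up reducing its product. In this method, going much beyond 18 hours leaves few single strands, and unless PEG is then raised to about 15%, too few two-adapter hybrids may form to give a library. That could well happen in these tubes.

It can mislead you, though, only if your answer depends on amplifiable DNA. Yours depends on how much water remains, and the pairing state of a trace of cDNA makes no measurable difference to that. Nothing will be amplified or cloned.

The rehearsal is ready. Keep the stated buffer and times, measure the pooled drop, and accept the block if more than 9 µl of the original 10 remains.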